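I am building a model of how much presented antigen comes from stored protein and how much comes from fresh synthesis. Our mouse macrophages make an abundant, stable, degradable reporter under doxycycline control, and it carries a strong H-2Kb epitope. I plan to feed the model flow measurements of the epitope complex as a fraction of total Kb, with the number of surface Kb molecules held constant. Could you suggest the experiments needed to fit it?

First let total Kb vary in the model. Peptide availability can restrict how much class I reaches the surface, so emptying a reporter store may add molecules. Fitting fractions to a fixed total would then underestimate the stored protein's contribution.

Run two arms. In one, induce the reporter, withdraw doxycycline, confirm that the transcript has fallen, and add degrader. In the other, start induction and degradation together. Give each a vehicle control, and include parental cells and an untagged reporter.

Collect samples between 30 minutes and 24 hours, closely spaced around two hours. Measure reporter, epitope complex, Kb and Db with allotype-specific staining.

Fit the complex signal after subtracting stained antigen-free background, without dividing by Kb. For each arm, 100 × (1 − vehicle/treated) gives the degrader-dependent percentage. These percentages describe separate conditions and need not sum to 100.

Attribute extra Kb to peptide supply only if Db and the control lines remain unchanged. No general effect size is established, and the mechanism is inferred, so estimate the rise from your own measurements.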